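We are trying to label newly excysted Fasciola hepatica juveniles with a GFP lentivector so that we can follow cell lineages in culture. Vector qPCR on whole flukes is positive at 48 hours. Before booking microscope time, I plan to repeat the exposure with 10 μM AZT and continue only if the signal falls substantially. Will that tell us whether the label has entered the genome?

Blocking transduction with AZT is standard in mammalian cultures, but it assumes that active drug reaches its target. In intact schistosome larvae, the signal can persist despite integration, even with drugs that need no activation. That evidence is slim and may not extend to Fasciola, so measure sensitivity in your flukes without letting it decide the project.

Base the decision on two other checks. First, divide DNase-treated vector into equal doses and inactivate one at 65°C for two hours. Flukes receiving that dose should have almost no early or late vector cDNA after 24–48 hours, while the active dose should give a clear signal.

Second, look for vector ends joined to fluke DNA. Accept at least 30 uniquely mapped host bases at mapping quality 30, discard duplicates, and combine sites within 250 bases. Look specifically for host sequence beginning immediately after the long terminal repeat's terminal CA.

If both checks pass, go on to test GFP expression whatever AZT does. Run the same stocks on mammalian cells too, remembering that inhibition there cannot demonstrate action inside a fluke.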